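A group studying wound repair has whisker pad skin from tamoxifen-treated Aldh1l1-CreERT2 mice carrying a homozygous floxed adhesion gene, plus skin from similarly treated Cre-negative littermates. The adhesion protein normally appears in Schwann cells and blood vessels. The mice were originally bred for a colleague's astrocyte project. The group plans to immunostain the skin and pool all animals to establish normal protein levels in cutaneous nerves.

Question 1: Can the genotypes be pooled?

Answer: They should be kept apart, with only Cre-negative mice defining normal. Aldh1l1 occurs in tongue Schwann cells, and this driver can lower a floxed protein in tongue nerves. Similar activity in skin would drag the baseline down. Whether skin matches tongue is unknown and needs testing.

Question 2: How should the group test it?

Answer: They should co-label skin for Aldh1l1 and S100 and, if possible, count Cre reporter labeling among SOX10-positive nerve cells. Next they should find bundles with a separate nerve marker, so depleted ones are included, and compare background-corrected glial intensity between genotypes. Each mouse contributes one average.

Question 3: Would visible staining in Cre-positive nerves show that they were spared?

Answer: It would not. Vessels keep their protein, some Schwann cells escape deletion, and old protein takes time to disappear. Even unchanged intensity calls for confirming induction in brain and assaying recombination in nerve before drawing that conclusion.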